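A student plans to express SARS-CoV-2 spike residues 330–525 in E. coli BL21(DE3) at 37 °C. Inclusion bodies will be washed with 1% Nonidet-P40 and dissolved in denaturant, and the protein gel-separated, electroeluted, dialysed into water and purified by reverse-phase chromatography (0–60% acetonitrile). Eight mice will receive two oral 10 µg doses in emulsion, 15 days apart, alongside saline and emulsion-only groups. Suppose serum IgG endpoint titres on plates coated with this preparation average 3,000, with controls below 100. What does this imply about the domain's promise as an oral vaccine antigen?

The titres show that oral dosing raised serum IgG against the preparation. For a vaccine, however, those antibodies must recognise the domain as it sits on the virus.

The native receptor-binding domain has four disulfide bonds, and most potent neutralising antibodies bind surfaces created by its fold. This protein comes from inclusion bodies and passes through denaturant, a gel and acetonitrile with no controlled oxidative refolding, so much of it is probably misfolded. Because the same material coats the plates, antibodies to normally buried or misfolded regions count fully towards the titre. A value of 3,000 could therefore arise with little or no neutralising activity, and the negative controls cannot reveal this. Some linear epitopes may be shared with native spike, but this assay cannot tell how much they contribute.

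The result shows that the preparation is orally immunogenic, but its vaccine promise remains unestablished until the sera are shown to bind properly folded, mammalian-expressed domain or spike and to neutralise in a pseudovirus assay.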